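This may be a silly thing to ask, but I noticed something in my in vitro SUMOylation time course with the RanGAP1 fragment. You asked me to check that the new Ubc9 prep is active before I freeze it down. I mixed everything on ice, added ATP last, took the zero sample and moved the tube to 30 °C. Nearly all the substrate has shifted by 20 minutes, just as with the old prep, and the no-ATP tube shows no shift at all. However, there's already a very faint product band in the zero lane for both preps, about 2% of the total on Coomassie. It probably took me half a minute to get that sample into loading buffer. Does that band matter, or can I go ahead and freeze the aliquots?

Go ahead and freeze them. It's a sensible thing to check, but that band is expected. RanGAP1 is an unusually good substrate that binds Ubc9 directly and needs no E3, so half a minute with ATP can give a little product even on ice. Your no-ATP tube is clean and both preps behave alike, which is just what we needed to see.

Keep the prep cold, make single-use aliquots of about 5 to 10 µL, snap freeze them in liquid nitrogen and store them at -80 °C. Record the concentration and buffer, and label that lane as about 30 seconds on ice in your notes. Hold on to a tube of the old prep so you can compare it with the first new aliquot you thaw.

There's no need to repeat the time course. When you next want a true zero, take the sample before adding ATP, and have the tubes of loading buffer ready beforehand.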